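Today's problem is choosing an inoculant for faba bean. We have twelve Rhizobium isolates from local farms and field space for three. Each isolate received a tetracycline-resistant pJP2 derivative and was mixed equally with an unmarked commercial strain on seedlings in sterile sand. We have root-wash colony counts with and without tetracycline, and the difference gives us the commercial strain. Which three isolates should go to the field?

Before ranking anything, ask what those plates count. They count cells that still have the plasmid. Despite its RK2 par genes, some wild isolates shed it readily, perhaps a quarter on limited evidence. Every cell that does so gets credited to the commercial strain. With a retained fraction r, an equal competitor scores r/(2−r), so half retention makes it look three times worse. You could discard your best candidate.

So grow each isolate alone for about 20 generations without tetracycline, plate without it, and patch at least 100 colonies onto it. More importantly, repeat that measurement on singly inoculated plants at harvest age, because roots may give a different answer.

Where retention is nearly complete, keep your counts. Elsewhere, identify the mixture's sensitive colonies by strain-specific PCR. Failing that, divide the resistant count by the plant value of r before subtracting. Now calculate [p/(1−p)]/[p₀/(1−p₀)] from the corrected final and initial shares, p and p₀. Rank on that, check against nodule occupancy, and then choose your three.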